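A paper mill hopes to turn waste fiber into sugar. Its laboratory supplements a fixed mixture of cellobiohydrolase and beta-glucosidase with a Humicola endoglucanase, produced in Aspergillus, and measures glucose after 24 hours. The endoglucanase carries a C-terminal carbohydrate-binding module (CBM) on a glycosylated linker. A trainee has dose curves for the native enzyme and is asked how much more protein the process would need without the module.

**1. Most people would first delete just the CBM. Why might that mislead?**

The exposed glycosylated linker may leave the enzyme less effective on fiber than the catalytic core alone, making the module look more valuable than it is. Normal stability and activity on soluble substrates cannot rule this out.

**2. What should the trainee build?**

He needs the native enzyme, the core with its linker, and the core alone, all from Aspergillus. The last should extend a few residues past the core's final helix, since cutting flush risks destabilizing it. He should measure their melting temperatures and assay well below all three.

**3. How should he compare them?**

He should vary each molar dose at least a hundredfold and interpolate the dose D for matching 24-hour glucose yields. D(core)/D(native) measures the combined benefit of module and linker. D(core with linker)/D(core) measures the linker's effect. If this is clearly above one, he gives both and emphasizes the first. Not every laboratory finds a penalty, so he must check on the mill's fiber, using replicates and several yield targets.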